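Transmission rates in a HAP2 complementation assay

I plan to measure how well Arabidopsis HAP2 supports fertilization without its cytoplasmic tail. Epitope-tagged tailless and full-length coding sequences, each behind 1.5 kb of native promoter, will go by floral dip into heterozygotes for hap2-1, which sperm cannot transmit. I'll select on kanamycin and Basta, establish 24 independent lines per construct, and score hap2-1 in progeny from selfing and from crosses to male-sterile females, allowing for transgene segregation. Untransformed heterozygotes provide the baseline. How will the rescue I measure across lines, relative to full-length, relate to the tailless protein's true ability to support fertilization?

The first place you could lose information is in recovering the lines. If hap2-1 and the transgene had to pass through sperm together, double selection would keep only insertions that rescue. However, floral dip transforms the female side, and hap2-1 passes normally through the egg. Your kanamycin- and Basta-resistant plants therefore need no rescue to exist, and nonfunctional constructs will be recovered too.

Next, the insertion has to produce protein in sperm. Kanamycin resistance doesn't guarantee that, and silent lines would look like a defective protein. But both constructs share a promoter and sample similar insertion sites, so silencing should affect them similarly. It is very unlikely to account for failure across 24 tailless lines while full-length lines work. Removing the tail could consistently reduce stability or surface delivery, which would be a real defect, though different from an inability to fuse membranes. Transcript measurements and tag staining in a few lines would separate these cases.

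Finally, the pollen must sire seed. With one unlinked insertion, half the hap2-1 pollen lacks the transgene and drops out. Complete rescue therefore gives 33% Basta-resistant progeny on male-sterile females, against a baseline of zero. Selfing moves only from 50% to about 67%, so the crosses are more informative. Linked or multiple insertions change these expectations, which your segregation analysis should handle. Rescue also has a ceiling, so a highly expressed line could conceal a mild defect.

I would expect your comparison to be a fair measure of the tailless protein's ability to support fertilization in competition with wild-type pollen, with no built-in bias from selection. For each single-insertion line, convert the resistant fraction p from the cross to relative efficiency, 2p/(1 − p), and compare the distributions, keeping the nonrescuing lines. Similar distributions mean the tail is largely dispensable in this assay, while consistently lower values with expression confirmed mean that it contributes.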